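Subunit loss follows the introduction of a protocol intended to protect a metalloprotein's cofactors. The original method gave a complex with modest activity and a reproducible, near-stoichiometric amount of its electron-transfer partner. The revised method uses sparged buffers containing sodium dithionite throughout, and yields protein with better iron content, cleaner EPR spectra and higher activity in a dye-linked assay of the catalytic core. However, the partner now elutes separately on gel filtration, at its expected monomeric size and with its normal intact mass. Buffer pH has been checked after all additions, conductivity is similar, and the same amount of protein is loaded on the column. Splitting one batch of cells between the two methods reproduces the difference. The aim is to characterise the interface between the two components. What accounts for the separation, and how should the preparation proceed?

The likeliest explanation is that the interaction depends on redox state, and dithionite holds the proteins in a reduced form that binds weakly. This is plausible for an electron-transfer partner that must dock and leave. Its normal mass and elution argue against cleavage or aggregation, and the dye assay does not require it, so conditions that protect the core can still weaken the complex.

To test this, remove dithionite by anaerobic desalting, recombine the components and split the sample. Keep one half reduced and titrate the other with a mild oxidant such as thionine, following the optical spectrum, since desalting alone may leave the centres reduced. Run each on anaerobic gel filtration, with dithionite only in the reduced sample's buffer. Reassociation on oxidation, reversed by reduction with titanium(III) citrate, would establish redox control.

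If desalting alone restores binding while the centres stay reduced, suspect dithionite or its sulfite products. If nothing restores it, check the partner's cofactor, whose loss a denaturing mass measurement can miss. Also check whether the original complex was an oxidative disulfide artefact, using a non-reducing gel.

For interface work, return to the original method, which retains the partner, and keep the revised one for core activity and spectroscopy. Report the contacts as those of that preparation, and interpret regions near damaged cofactors cautiously.

To try for both intact cofactors and binding, run a small anaerobic preparation that omits dithionite, or confines it to lysis if iron content suffers. Avoid hydrogen in the gas if the enzyme can oxidise it. Assemble the complex in the oxidation state that binds, with a twofold excess of partner, and confirm co-elution, EPR quality and partner-dependent activity before using it for cryo-EM, crystallography or crosslinking mass spectrometry.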